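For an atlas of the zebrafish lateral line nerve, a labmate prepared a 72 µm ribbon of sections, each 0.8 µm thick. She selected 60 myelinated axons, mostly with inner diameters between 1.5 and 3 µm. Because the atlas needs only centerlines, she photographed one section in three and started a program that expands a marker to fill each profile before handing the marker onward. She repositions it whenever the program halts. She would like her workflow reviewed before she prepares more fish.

The most useful change is to photograph the missing sections and trace all 90. With interiors below about 4 µm, a little meandering, distortion or misregistration is enough to strand the marker. Tripling the interval raises the chance of a halt more than threefold, so her 30 images may demand nearly one and a half times the corrections of the complete series. Needing only centerlines does not help, because the marker must still land inside each axon. Nor would a small estimated tilt establish safety, since it ignores those irregularities.

The size of this penalty is not well established across tissues or programs. Before thinning any future series, she should follow one set of axons along a short segment at 0.8, 1.6 and 2.4 µm, including the finest in their true proportion. She can then budget each option as axons × images × its measured stop rate. That predicts interruptions, so microscope time needs separate consideration.

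She should also inspect the finished centerlines for jumps, because a marker can enter a neighbor without halting the program.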